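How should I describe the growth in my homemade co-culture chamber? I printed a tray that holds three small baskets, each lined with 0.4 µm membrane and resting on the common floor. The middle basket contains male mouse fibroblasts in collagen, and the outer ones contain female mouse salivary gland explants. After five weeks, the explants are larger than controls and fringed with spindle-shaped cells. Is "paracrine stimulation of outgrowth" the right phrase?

Most people infer that from the pore rating, which cannot guarantee separation for five weeks. Fibroblasts may turn up next door by about week three, possibly by crawling, and they look just like native outgrowth. Reports are only qualitative and vary between labs, so test your own tray. Photograph the explants undisturbed, then assay them, fringe included, for a Y-chromosome marker. Use the male gel as your positive control and unexposed explants as your negative. Report how many trays show crossover. Without that verification, write "growth increased in co-culture, with contact not excluded."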